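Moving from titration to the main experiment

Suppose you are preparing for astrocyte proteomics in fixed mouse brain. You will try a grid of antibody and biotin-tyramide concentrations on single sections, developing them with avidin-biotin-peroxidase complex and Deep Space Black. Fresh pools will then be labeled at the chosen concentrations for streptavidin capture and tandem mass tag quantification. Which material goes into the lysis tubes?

1. Lyse only the fresh pools. Discarding stained sections can waste replicates when they were biotinylated just like the experimental samples. Your grid sections received varying labeling conditions, so they were never replicates.
2. Photograph the grid and file the images, because they document your choice of concentrations.
3. Label the experimental pools under the chosen conditions, omitting primary antibody from the controls, so that replicates are comparable.
4. Proceed with hot SDS lysis, capture and quantification as usual, and store the titration sections with the histology material.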